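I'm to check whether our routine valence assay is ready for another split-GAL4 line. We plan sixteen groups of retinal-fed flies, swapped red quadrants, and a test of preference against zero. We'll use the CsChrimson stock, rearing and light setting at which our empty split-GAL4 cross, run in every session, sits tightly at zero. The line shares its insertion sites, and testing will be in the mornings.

I pause at comparing stimulation with no stimulation, because the means of delivering a treatment can have effects that get assigned to its target. In this assay, empty split-GAL4 flies can be drawn to red light, making neutral neurons look attractive and aversive ones look neutral.

That error requires flies to have a preference without the target neurons being activated. Ours don't under these conditions. An indifferent conventional GAL4 control wouldn't have told me that, but this is the empty split cross, with the right insertions and effector, running in the same sessions. Subtracting its score would change practically nothing.

The plan can run as written. I'll average the last five seconds of both lit periods, take one index per group, and test against zero, reading a reliably positive mean as approach and a reliably negative one as avoidance.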